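An extra copy of an antibiotic gene cluster is meant to raise a bacterium's yield by increasing gene dosage. In *Streptomyces*, however, simply moving the single copy to the insertion site can do as well, possibly because that location favours expression.

Likewise, a prime editor is meant to lower a protein by writing a stop signal into its gene. Merely bringing its DNA-nicking component there can lower the protein too, for unknown reasons, and an untargeted control misses this.

Each intervention changes several things, and one is credited with them all.

**Worked case.**

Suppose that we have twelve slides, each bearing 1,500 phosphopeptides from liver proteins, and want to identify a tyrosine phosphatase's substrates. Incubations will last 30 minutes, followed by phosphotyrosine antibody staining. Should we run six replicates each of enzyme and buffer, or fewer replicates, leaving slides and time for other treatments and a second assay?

Adding enzyme also changes several things, and replication cannot separate them. Catalysis corresponds to dosage or the edit, and the protein's presence on a spot to the new location or the visiting editor. Bound protein could obstruct the antibody reproducibly, lengthening the substrate list.

Take the second course, because fading alone does not prove phosphate removal. Include a catalytic mutant at equal concentration: it can dim more spots than active enzyme, though why is unsettled. Investigate shared hits, as mutants may trap true substrates. Stain spare treated slides for the enzyme itself. Name substrates only after their soluble versions give dephosphorylated product by HPLC.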